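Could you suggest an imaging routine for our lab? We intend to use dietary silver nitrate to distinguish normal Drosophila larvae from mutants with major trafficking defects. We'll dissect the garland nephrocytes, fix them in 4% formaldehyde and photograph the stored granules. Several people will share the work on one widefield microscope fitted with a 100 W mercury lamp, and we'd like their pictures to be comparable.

Most people would photograph the cells straight away or protect them from UV, but that can leave you judging inclusions that are only faintly yellow. Anyone who browses with the DAPI filter may also brown some fields more than others.

Have everyone follow one routine.

1. Prepare silver-free controls alongside the silver-fed larvae.
2. Use transmitted light to find the cells.
3. Expose each sample to the mercury lamp through the DAPI filter for 10 seconds, with an agreed objective and aperture settings. Treat the controls and seemingly vacant cells identically.
4. Take brightfield pictures using one saved camera configuration.

Under this treatment, normal fixed garland cells display brown granules, and cells with a severe defect, such as vps8 mutants, display very few. Accept the colour as silver only when the silver-free cells acquire no brown granules.

Ten seconds is a working dose and isn't established as the best one. Consistency matters most, so keep a timer beside the shutter and write the same exposure into everybody's protocol.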